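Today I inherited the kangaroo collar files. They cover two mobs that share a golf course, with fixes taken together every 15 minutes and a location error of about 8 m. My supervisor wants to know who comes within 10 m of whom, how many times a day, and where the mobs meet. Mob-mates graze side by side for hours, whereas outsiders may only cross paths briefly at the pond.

These records arise as occasional noisy snapshots of continuous movement, so short pond visits will often go unseen. I can estimate them by fitting a continuous-time model per kangaroo and predicting each minute. But each fit also moves its animal off the recorded points without regard to its neighbour. Two grazers recorded 7 m apart could end up 13 m apart and remain so all window. Accepting any close minute would not rescue that contact, and mob-mates could finish with lower rates than before.

My main job is therefore a table with one row per pair. It will hold raw contacts per day, predicted contact quarter-hours per day, and whether the two share a mob. I will flag gains, disappearances, increases and decreases, then plot fitted separations at the observed contacts.

I will map rare links from the predictions and show both rates wherever mob-mates lose contacts. After trying 5 m, 15 m and another model, I will thin simulated tracks of animals grazing together, since I have no ground truth for these mobs.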